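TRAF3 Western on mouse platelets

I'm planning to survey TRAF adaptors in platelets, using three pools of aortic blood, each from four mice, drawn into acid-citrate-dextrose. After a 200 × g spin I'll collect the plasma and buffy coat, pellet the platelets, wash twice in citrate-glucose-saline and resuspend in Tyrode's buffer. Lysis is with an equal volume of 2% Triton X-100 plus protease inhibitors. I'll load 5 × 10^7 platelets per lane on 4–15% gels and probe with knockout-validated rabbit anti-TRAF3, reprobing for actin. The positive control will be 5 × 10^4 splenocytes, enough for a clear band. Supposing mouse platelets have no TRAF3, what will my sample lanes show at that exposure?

If platelets lack TRAF3, you would expect blank sample lanes with strong actin, beside a clear splenocyte band.

That assumes the lanes contain only platelets, though, and you are collecting the buffy coat, where leukocytes concentrate. Mouse blood has roughly one leukocyte per 100 to 300 platelets, mostly lymphocytes, which express TRAF3. They will pellet with the platelets through both washes. Your control shows that 5 × 10^4 such cells give a clear band, and that is only one per 1,000 platelets loaded. Even recovering just a third of the leukocytes would put roughly 5 × 10^4 to 2 × 10^5 in each lane. Knockout validation cannot help, because their TRAF3 is real, and all three pools will share the problem.

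Take only the upper platelet-rich plasma, deplete with anti-CD45 beads, count the remaining leukocytes and run that number of splenocytes alongside. As the protocol stands, your lanes will probably show a TRAF3 band comparable to the control or stronger, even though the platelets contain none.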